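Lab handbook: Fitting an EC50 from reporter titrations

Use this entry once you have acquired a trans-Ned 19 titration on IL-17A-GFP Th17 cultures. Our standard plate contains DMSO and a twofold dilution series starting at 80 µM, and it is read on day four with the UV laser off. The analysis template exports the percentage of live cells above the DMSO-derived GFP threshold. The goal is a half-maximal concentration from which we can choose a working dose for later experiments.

The titrated compound is fluorescent, yet the template uses one threshold throughout. Trans-Ned 19 can brighten the GFP channel even without the UV laser, so a smooth, repeatable curve may partly describe compound loading.

1. Run the whole series on wild-type cells with matching activation, timing, washes and settings. The evidence is from one laboratory and offers no general correction factor, so we must measure our own background. Repeat plates that lack these controls.
2. Gate each reporter sample at the 99.5th percentile of wild-type cells given the same dose. This matters most, because it keeps false positives constant along the curve.
3. Cross-check by finding f, the fraction of treated wild-type cells above the DMSO threshold. Provided true positives exceed that threshold, (observed − f)/(1 − f) should roughly match step 2, where observed is the template's value as a fraction.
4. Fit only the dose-matched percentages, because background can distort both plateau and midpoint. If no response remains, report no EC50.
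5. Check the chosen dose by ELISA and a division assay, because secretion provides independent confirmation and doses around 50 µM can slow proliferation.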